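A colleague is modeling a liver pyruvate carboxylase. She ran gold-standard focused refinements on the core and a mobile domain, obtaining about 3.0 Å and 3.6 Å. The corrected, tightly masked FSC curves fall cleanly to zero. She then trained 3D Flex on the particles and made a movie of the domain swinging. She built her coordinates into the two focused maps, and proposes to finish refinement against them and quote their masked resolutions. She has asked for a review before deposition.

Establish which job produced the maps used for building, because that determines how to read their FSC curves. Here both came from gold-standard focused refinements, so her proposal is sound.

A clean masked curve can mislead when both half-maps are reconstructed through one learned deformation model. They may then contain correlated noise, which a tight mask hides if it lies mostly in solvent. Excess high-frequency correlation in the unmasked curve would be grounds for restricting such a map to coarse fitting of mobile parts and refining against a conventional map. Her 3D Flex run came afterward and supplied only a movie. None of its deformations entered her half-maps, so she can finish in the ordinary way.

1. Quote each resolution where the corrected, masked FSC crosses 0.143. The usual noise-substitution correction is appropriate for correlation introduced by her soft-edged masks.

2. Estimate local resolution, and sharpen and filter each map accordingly. The edges of the mobile domain may be less well resolved than its overall figure implies.

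3. Refine each region against its focused map with standard geometry restraints, adding secondary-structure restraints where density is weaker. Keep the side chains that the density supports.

4. Inspect the junction between the regions. Each map was aligned on a different part of the enzyme, so the joined model represents one arrangement of a moving domain.

5. Check clashes, rotamers and backbone geometry. Calculate each model-map FSC, expecting its 0.5 crossing to lie reasonably near the corresponding half-map resolution.

6. Deposit the maps, half-maps, masks and customary FSC curves, identifying the region built from each map. Describe the movie as an illustration of the inferred motion.

There is no reason to filter the mobile domain more heavily or discard supported detail because 3D Flex was run on these particles. She should proceed as planned.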